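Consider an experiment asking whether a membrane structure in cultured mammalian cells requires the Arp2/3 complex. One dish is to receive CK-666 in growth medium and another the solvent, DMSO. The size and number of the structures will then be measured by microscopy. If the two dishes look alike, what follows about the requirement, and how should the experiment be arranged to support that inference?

Starve cells in 0.1% serum for about 18 hours, apply 200 µM CK-666 for 4 hours at that serum level, and inspect branched actin beside an equally starved DMSO control.

Each step follows from what the measurement reflects. Structures respond to the actin remaining, and abundant branches can survive treatment in 2–10% serum. Identical dishes could therefore mean either independence or continued support. Separating these requires strong inhibition, which this regimen provides in HeLa, U2OS and PtK2 cells. Starvation can itself alter structures, hence the matched control. Some branches persist, hence the inspection. Interpret an unchanged structure only once its branched actin is largely gone.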